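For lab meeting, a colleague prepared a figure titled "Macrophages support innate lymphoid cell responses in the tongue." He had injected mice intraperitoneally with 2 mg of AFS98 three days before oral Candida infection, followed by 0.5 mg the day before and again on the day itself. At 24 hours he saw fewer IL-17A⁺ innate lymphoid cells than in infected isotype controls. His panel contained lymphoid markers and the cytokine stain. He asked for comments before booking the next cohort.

The title credits cells that are probably still there. Although this antibody clears macrophages from many organs, four days of it leaves the infected tongue with roughly normal numbers of Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells, and with continuing monocyte and neutrophil recruitment. What it takes away is Langerin⁺ dendritic cells. They provide IL-1β, IL-6 and IL-23, making their absence the leading explanation for reduced IL-17A in innate lymphoid cells, and in αβ and γδ T cells too.

The next cohort must show which cells were lost. It needs four arms, with antibody or isotype given to both infected and uninfected mice. The infected pair controls for the fall in Langerin⁺ cells and rise in Langerin⁻ cells caused by infection. The uninfected pair tests resident depletion directly.

At harvest, he should cut away muscle and mince the remainder. A 45-minute digestion at 37°C with DNase I, 2.4 mg/ml collagenase IV and 1 mg/ml trypsin will free the intraepithelial cells. The suspension should be strained and stained with no density separation.

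Within live CD45⁺CD11c⁺MHCII⁺ cells, Langerin and CD11b define four populations, each to be counted against beads. EpCAM can stand in for Langerin during live sorting. Ly6C and CCR2 are needed because newly arrived monocytes could refill the CD11b-high Langerin⁻ population and hide missing residents.

CD64 cannot settle identity, as tongue Langerin⁺ cells carry plenty of it while expressing the dendritic cell factor Zbtb46, which neither Langerin⁻ population does. The CD11b-low Langerin⁻ cells should get a descriptive label, since high F4/80 combined with Batf3 dependence leaves their lineage open.

He should accept the depletion when Langerin⁺ cells have mostly vanished, ideally backed by epithelial sheet staining, and retitle the figure accordingly. The expected pattern has thin support, limited to one schedule and harvest time. His legend should allow for partial macrophage loss, altered function in survivors and effects on macrophages outside the gate.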